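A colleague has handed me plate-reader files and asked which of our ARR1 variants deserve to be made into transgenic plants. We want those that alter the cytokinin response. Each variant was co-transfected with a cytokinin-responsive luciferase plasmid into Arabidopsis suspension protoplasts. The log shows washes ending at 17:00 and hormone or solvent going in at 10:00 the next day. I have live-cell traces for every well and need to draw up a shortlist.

Seventeen hours passed between washing and treatment. Cells remain responsive that long, but accumulated reporter background can conceal most of the induction, and dividing by baseline will not recover it. My ranking could mostly reflect basal expression.

Before committing to plants, I will rerun the variants with 200 µM D-luciferin at hour 6 and 1 µM trans-zeatin or solvent at hour 7. I will shortlist using treated-to-mock ratios and differences of curve areas. That timing has support from only one culture, so I will first check neighboring rests with wild-type ARR1.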